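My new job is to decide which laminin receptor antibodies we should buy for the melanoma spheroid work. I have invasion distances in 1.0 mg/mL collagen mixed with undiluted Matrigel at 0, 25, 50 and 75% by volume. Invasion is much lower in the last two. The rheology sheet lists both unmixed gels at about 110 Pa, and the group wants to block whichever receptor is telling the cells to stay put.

Before ordering, I need to know whether this points to a receptor at all. Those last two gels contain just 0.5 and 0.25 mg/mL collagen. Halving collagen makes it roughly four to eight times softer, and diluted Matrigel probably won't rescue a fragmented network. I'd expect stiffness to survive at 25% and sink below both starting gels exactly where invasion drops. The cells may simply have too little to pull on.

That pattern isn't established across formulations, so I'll check ours. I'll set triplicates of every mixture on the rheometer, using our original lots, for 30 minutes at 37 °C and compare G′ at 1 Hz and 1% strain. Confocal reflection beside buffer-diluted collagen should show whether fibrils are shorter or less branched than dilution explains.

If those gels are softer, these data can't separate ligands from stiffness or connectivity. I'll then repeat the invasion assay with final collagen fixed at 1.0 mg/mL from a stronger stock, remeasuring in case Matrigel stiffens it. The antibody order can wait for that result.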